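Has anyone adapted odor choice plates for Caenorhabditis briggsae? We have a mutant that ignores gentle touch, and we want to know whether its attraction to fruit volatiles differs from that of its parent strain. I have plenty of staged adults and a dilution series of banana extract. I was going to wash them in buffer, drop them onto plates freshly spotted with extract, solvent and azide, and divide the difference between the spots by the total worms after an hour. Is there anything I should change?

First, watch what both strains do just after washing. In C. elegans, touch-insensitive mec-4 animals stick together for some 15 minutes. If yours do likewise, the parent will track a new gradient while the mutant sets out after the volatiles have partly evaporated and diffused. That should make the mutant look less attracted than it is. Discarding worms at the origin or counting later would leave the exposure unequal.

The 15-minute figure comes from bench experience with a single mec-4 allele, and I cannot say that it holds in C. briggsae. Time the separation yourself. If both strains spread promptly, you may need no pause. Otherwise, use this schedule for both.

1. Deposit washed animals centrally on food-free 9 cm plates with nothing spotted on them, and draw off the spare buffer.
2. Allow 15 minutes, or as long as your slower strain requires, and make sure that the clusters have dissolved. This does the most to make the comparison fair.
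3. Pipette 1 µL of diluted extract and 1 µL of solvent onto opposite sides.
4. Let 5 minutes pass before putting 1 µL of 1 M sodium azide on each. The delay is not known to be optimal, but azide present from the beginning could catch worms before there is an odor.
5. Hold the plates at 18–22°C, since warmth can shift the results, for one standard duration above 2 hours.
6. Tally immobilized worms within equal circles centered on the spots.

Your index is (extract − solvent) / (extract + solvent). Dividing by the whole population would penalize a strain just for crawling slowly. Report the proportion captured as well, and distrust plates with few arrivals. Keep your dilution series, and include plates with solvent on both sides, which should come out near zero.

For clusters that never break up, skip the wash. Pick around 20 animals onto bare agar to lose their bacteria, then move them to a 6 cm assay plate. Expect very noisy scores from so few.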